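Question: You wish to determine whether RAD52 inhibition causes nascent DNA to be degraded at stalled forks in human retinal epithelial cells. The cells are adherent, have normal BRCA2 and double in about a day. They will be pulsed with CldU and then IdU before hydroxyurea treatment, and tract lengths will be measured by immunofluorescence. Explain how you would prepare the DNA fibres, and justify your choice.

Model answer: Length measurements record where some label persists, without counting the molecules that bear it. Any test of this sort overlooks the removal of one member of a marked pair.

Both strands in the regressed arm of a stalled fork contain IdU. BRCA2-deficient cells lose both, but RAD52-inhibited fibroblasts apparently keep one, which preserves the tract's appearance. Epithelial cells may do likewise, in which case direct spreading would give a false negative.

I would therefore prepare fibres with and without S1 nuclease, which reveals such degradation by digesting the unpaired survivor. Inhibitor and vehicle cultures would be stalled with and without 50 µM mirin, an MRE11 inhibitor. I would start at 2 mM hydroxyurea for four hours, shortening this if neutral comets showed breaks, whose resection also exposes nascent DNA.

After permeabilising and washing the attached cells, I would apply 20 U/mL S1, or buffer alone, at pH 4.6 and 37°C for 30 minutes, then wash, scrape and spread. Hidden degradation would be supported if inhibitor tracts were shorter than their matched vehicle controls only after S1, and mirin prevented the difference.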